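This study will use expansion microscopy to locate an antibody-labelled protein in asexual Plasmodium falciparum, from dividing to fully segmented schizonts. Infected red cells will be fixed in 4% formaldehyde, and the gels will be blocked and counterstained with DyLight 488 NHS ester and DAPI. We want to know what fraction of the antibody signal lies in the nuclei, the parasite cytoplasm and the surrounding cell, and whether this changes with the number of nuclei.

We will dilute the NHS ester in 3% BSA/PBS for every image used to assign compartments. The customary diluent, plain PBS, highlights protein-dense structures such as rhoptries and centriolar plaques. With BSA present, the same dye outlines the red cell, parasite plasma and nuclear membranes, which are the boundaries our assignments require.

**Staining.** After blocking and primary antibody incubation, expanded gels will receive 10 µg/mL DyLight 488 NHS ester, secondary antibodies and DAPI together in 3% BSA/PBS. They will incubate for 2.5 hours at room temperature in the dark. The blocking step cannot substitute for this, since a blocked gel stained in plain PBS still gives the protein-dense pattern. Any views of dense organelles will come from separate pieces stained in PBS.

**Acquisition.** We will collect stacks with matched settings and record the diluent with each one. Only stacks stained in the same diluent will be compared.

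**Compartments.** We will trace the three boundaries in the NHS channel with the antibody channel hidden. We will then divide the background-corrected antibody signal in each compartment by the total for that infected cell. The rims will serve as positional landmarks, with no inference about lipid content.

**Nuclear counts.** We will build 3D surfaces with an automatic threshold and inspect them by eye. In segmented schizonts, subtracting the NHS channel from DAPI beforehand is workable, though it may offer no gain. We will process a few cells with and without subtraction, and adopt it only if it agrees better with manual counts and leaves the nuclei uneroded.

**Scope.** Should we add another species, stage, dye or fixative, we will first stain two pieces of one blocked gel at 10 µg/mL, one in each diluent, and compare their rims at identical settings. For the present schizonts, all compartment fractions will come from gels stained in 3% BSA/PBS.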